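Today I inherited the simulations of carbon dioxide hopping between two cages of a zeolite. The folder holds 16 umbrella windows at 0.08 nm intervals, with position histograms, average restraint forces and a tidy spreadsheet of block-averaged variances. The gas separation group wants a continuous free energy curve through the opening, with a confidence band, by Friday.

A Gaussian process can combine both measurements, and I am tempted to paste in that spreadsheet as its noise. But that would claim my kernel describes the pore perfectly. Any mismatch would have to be fitted as signal, which could drive the length scale toward zero.

So I need four unknowns: ℓ, w, a histogram noise σf and a force noise σd. I will build the value and slope covariance from w² exp[−(x−x′)²/(2ℓ²)], then add σf² or σd² to each diagonal entry, with jitter, to get C.

Window offsets drop out through P = C⁻¹ − C⁻¹H(HᵀC⁻¹H)⁻¹HᵀC⁻¹, with H labeling each histogram free energy's window and zero for forces. I will score the data y by ½Σᵢ[ln Pᵢᵢ − (Py)ᵢ²/Pᵢᵢ], add broad log priors on the four log parameters, and run No-U-Turn sampling. My band must include variance both within and between draws.

The spreadsheet becomes a comparison, which the learned noise will probably exceed. I have no validation for zeolites, so I will check for ℓ far below 0.08 nm and overlay a weighted histogram curve.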